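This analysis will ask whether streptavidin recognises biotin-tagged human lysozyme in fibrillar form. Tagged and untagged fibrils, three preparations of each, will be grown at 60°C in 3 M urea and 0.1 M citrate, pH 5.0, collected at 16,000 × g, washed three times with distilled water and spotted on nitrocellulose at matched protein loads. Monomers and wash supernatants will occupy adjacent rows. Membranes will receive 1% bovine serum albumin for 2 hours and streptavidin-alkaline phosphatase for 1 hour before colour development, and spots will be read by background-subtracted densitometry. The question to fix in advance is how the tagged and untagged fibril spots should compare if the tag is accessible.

Your two fibril samples share their growth conditions, washes and protein load, so what matters is whether anything besides fibril-bound biotin could separate them. One thing that would not cancel is leftover monomer, which gives signal only in the tagged preparation. However, if each spin leaves roughly 5% of the liquid, three washes reduce soluble carryover about eight-thousandfold. Monomer would have to keep leaching from the fibrils to explain a strong spot, and your wash rows would reveal that.

Pelleting and resuspension in water could also break or loosen the fibrils, and the untagged control cannot tell you whether this exposes biotin. To create a false positive, though, handling would have to uncover tags that were otherwise almost all buried. Breakage mainly adds ends, which are a small part of a fibril's surface, and mature lysozyme amyloid should withstand brief water washes. Wholesale remodelling is unlikely.

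Finally, positively charged lysozyme fibrils might bind the conjugate nonspecifically. The untagged fibrils have nearly the same charge and surface, so they measure that background fairly, and it should be low after blocking.

If the tag is accessible, expect clear colour in the tagged fibril spots from all three preparations, with untagged fibrils at or near background. Tagged monomer should be positive, while untagged monomer and the final washes should be essentially blank. Tagged fibrils may be weaker than tagged monomer because of crowding and different membrane retention, so that ratio will not give the fraction of tags exposed.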